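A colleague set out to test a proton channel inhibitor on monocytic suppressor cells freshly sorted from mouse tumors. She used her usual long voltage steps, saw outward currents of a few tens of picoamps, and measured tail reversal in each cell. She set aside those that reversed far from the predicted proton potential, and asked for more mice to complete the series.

With only tens of picoamps, the tails are small enough for leak to pull reversal toward zero, so her rejected cells may be valid. She should stop requiring reversal and use two-second ramps from −60 to +150 mV. Each sweep needs its own leak line, fitted between −60 and −30 mV and subtracted throughout, before she reads current near +145 mV. Identity should rest on reversible shrinkage and a rising threshold as the bath is acidified, supported by roughly 75% inhibition with 200 µM ClGBI, applied last.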